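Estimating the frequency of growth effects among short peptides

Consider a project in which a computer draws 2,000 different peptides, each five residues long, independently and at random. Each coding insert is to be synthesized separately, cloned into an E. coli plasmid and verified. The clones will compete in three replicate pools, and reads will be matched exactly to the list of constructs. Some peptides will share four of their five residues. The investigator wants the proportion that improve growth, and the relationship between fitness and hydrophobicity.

Count each peptide as one independent observation, and use the ordinary methods for a proportion and a regression. What justifies this is the way the sequences are obtained: every one is a separate random draw.

The decision would be different for a pooled library with 50 random residues. Unrelated peptides of that length differ at about 47 positions, so a near-perfect match cannot be a coincidence. Such libraries can contain families of relatives, with the largest holding about a fifth of the retained sequences. They must be clustered first so that shared evidence is not counted repeatedly.

With only five positions, close matches are expected by chance. A set of 2,000 peptides contains about two million pairs, and some will inevitably differ at just one residue. Those peptides remain independent draws, even if they behave alike. Merging them would discard valid observations and could chain unrelated peptides into arbitrary groups.

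The analysis proceeds as follows.

1. Apply the read threshold chosen in advance, and record the number of peptides retained, n.
2. Estimate each peptide's fitness and standard error from its change in frequency across the replicate pools.
3. Count the peptides that rise significantly, k, using a rule that accounts for multiple testing. The hit rate among measured peptides is h = k/n.
4. Calculate a binomial interval from k and n. When hits and non-hits are both plentiful, h ± 1.96√(h(1 − h)/n) is an adequate 95% interval. When hits are scarce, use a Wilson or exact interval.
5. Regress fitness on hydrophobicity with one point per peptide, using weights of 1/SE² if measurement error dominates the scatter.
6. Report k, n, the hit rate and the slope with their intervals, keeping peptides that share four residues as separate entries throughout.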